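A hasty reader sees faint staining with the antibody MEM154 and decides that an engineered cell line lacks the V variant of the receptor CD16A. That rule works on donor immune cells, but engineered cells can carry V and barely stain, probably because they display much less receptor.

Dark Purkinje neurons invite a similar error. Given a label-activating vector at a dilution chosen for hippocampal neurons, they can look uninfected, when they probably just need more activator. Both tests were set on easy responders, and report harder ones as negative.

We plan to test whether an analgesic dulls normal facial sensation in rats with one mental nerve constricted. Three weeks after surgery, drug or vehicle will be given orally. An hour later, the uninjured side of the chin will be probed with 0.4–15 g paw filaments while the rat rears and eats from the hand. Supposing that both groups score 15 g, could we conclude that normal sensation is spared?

| Part | Staining | Labelling | Rats |
|---|---|---|---|
| Test set on | Donor cells | Hippocampus | Paw |
| Applied to | Engineered line | Purkinje cells | Chin during feeding |
| Misleading result | Faint signal | Dark cells | No withdrawal |

We could not. Vehicle-treated rats already exceed the scale, so even substantial numbing would leave the score unchanged, and a side effect would be missed.

The remedy follows the labelling case, where more input helps, rather than the staining case, which needs sequencing. Chin thresholds in rats trained to eat continuously average about 16–32 g. Extend the filaments through 26 and 33 to 40 g, and flag non-responses there, since they could still conceal numbing.

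Also, the uninjured side is no fixed reference. Its threshold can roughly double after surgery, which could be blamed on the drug or read as hypersensitivity on the injured side. Measure both sides before surgery and again before dosing, and include shams as well as vehicle controls.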